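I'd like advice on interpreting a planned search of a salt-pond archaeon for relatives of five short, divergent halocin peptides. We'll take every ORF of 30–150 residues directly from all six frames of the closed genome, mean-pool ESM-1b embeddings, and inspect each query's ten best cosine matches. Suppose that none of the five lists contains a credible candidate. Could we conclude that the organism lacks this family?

The usual worry is that gene callers skip small genes, but your six-frame extraction bypasses them. What concerns me is that every list is cut from a large pool by one rule, which disregards how long the vectors are. If a rule neglects something that sets true matches apart, lookalikes can displace them each time, and agreement between searches means little.

Your five queries could thus amount to one mistake made five times, and you would report a family as missing when it is present. This can happen with bacterial microcins and ESM-1b, though the role of vector length is only conjecture. For halocins it is a suspicion, and even outside archaea, labs' findings are mixed.

Before concluding anything, rerun with Manhattan and Euclidean distance on the original, unnormalized averages. Test both, along with cosine, on a complete archaeal genome containing a known family member, leaving that member out of the queries. A usable metric should rank it in the top five. If one passes and still finds nothing in your organism, report "not detected" and describe the control. If none passes, leave the question open.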